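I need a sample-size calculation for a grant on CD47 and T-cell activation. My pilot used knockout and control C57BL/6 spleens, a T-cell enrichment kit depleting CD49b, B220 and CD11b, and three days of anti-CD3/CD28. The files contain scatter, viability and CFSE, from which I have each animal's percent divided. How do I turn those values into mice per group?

Re-estimate the effect first, because your pilot may mix T-cell and NK-cell division. That kit spares immature NK cells missing all three targets. Knockout spleens carry more, and they outdivide control NK cells during stimulation. The resulting bias is uncertain, and your files cannot resolve it.

Repeat the pilot, staining both genotypes for CD3, CD4, CD8 and NK1.1 after enrichment and on day three. Load wells with the desired T-cell count divided by CD3+ purity. Base your power calculation on the mean difference and between-mouse standard deviation within NK1.1-negative CD4+ and CD8+ gates.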